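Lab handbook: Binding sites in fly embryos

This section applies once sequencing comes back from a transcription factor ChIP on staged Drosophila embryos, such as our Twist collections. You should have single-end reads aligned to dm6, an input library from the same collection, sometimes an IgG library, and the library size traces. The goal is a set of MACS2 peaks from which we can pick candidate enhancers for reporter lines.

Most people would pass the input to MACS2 and assume the output is cleaner for it. However, a control replaces the ChIP's surrounding 10 kb as the source of local background. Where it is sparse or uneven, it can lower the threshold, and weak calls may come to outnumber the good ones. Support for this comes from limited work in liver, so check each embryo dataset as follows.

1. Read the insert size from the trace, subtracting adapters, and enter it with `--nomodel --extsize`. A mistaken automatic estimate can change the peak count greatly.
2. Make one run per control and one without `-c`, all with `-g dm -q 0.05`, and strip blacklisted regions from each. Identical settings ensure that differences come from the control.
3. Record list sizes and overlaps. A severalfold gain on adding a control is the warning sign.
4. Do the runs again at `-q 0.01`, because a steep fall exposes marginal calls. Anyone adapting this page to human samples should also compare genome sizes of 2.45 and 2.7 billion bases.
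5. Sort peaks into shared and run-specific classes. Within each class, measure summit height against adjacent ChIP coverage, and motif frequency against matched random intervals. Spend the most time here, because pooled statistics let strong peaks conceal bad ones.
6. When a control chiefly adds flat regions with few motifs, adopt the no-control list, but reject sites that also pile up plainly in the control, as these are probably artifacts. When it chiefly removes artifacts or adds credible sites, retain it.
7. Verify known targets, such as tinman and snail for Twist, and log every run's count so others can follow your choice.

Do not extend the no-control option to broad histone marks or material with amplified DNA, such as follicle cells. Both need a good input.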